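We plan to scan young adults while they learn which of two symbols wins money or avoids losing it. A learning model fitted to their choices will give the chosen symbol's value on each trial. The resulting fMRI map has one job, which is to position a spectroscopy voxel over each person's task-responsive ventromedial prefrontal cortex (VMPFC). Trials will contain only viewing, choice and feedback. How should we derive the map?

A hasty caption reading "this tissue encodes value" would get the interpretation wrong, although the location would be sound. The reason follows from how the data arise.

Each outcome R updates the chosen option's value by Q ← Q + α(R − Q), where α is the learning rate. Confidence, C, rises along with chosen value. With both standardised, suppose that activity equals aQ + bC + noise. Regressing on Q alone then gives a slope of a + bρ, where ρ is their correlation.

That sum is a problem when someone wants to claim that a is positive. In young adults learning from monetary gains and losses while rating confidence, the ratings predict VMPFC activity during option viewing better than fitted value does. A claim about value therefore needs ratings and a regression containing both variables.

Your map only positions a voxel. A reliable slope marks responsive tissue whichever term supplies it, so ratings are unnecessary.

Fit the learning model, let chosen value modulate the option-viewing regressor, and centre the spectroscopy voxel on the VMPFC peak.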